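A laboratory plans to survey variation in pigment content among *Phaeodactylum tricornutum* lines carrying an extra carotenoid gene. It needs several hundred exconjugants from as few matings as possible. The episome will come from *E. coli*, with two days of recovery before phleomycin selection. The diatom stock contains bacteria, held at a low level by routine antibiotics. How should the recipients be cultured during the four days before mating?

The usual fear is that resident bacteria will overrun the plates, but this stock's load is already low.

More consequential is that a period of growth is being treated merely as a way to obtain material. Organisms adjust to their surroundings, and those adjustments can persist into a standardised procedure. Mice of one common strain, for instance, learn fear less well after watching others if they have been housed alone beforehand, although why is unknown.

For the diatoms, the living quarters are the growth plates and the later task is receiving DNA. Choosing plain mineral agar because they photosynthesise would leave the survey with about half as many lines per mating. No analogy predicts that figure, which rests on limited evidence from one strain. Use of organic nutrients may alter the cells, but this is unproven.

The laboratory should grow its recipients on ½×L1 agar with 5% LB, which roughly doubles both the harvest and the exconjugants from a fixed number of cells, even in a culture with some bacteria. Each litre takes 10 g agar autoclaved in 450 mL water, with 500 mL sterile L1 and 50 mL LB added at 50°C. After four days under lights at 18°C, check microscopically for overgrowth and resuspend the diatoms at 5 × 10⁸ cells/mL for mating.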